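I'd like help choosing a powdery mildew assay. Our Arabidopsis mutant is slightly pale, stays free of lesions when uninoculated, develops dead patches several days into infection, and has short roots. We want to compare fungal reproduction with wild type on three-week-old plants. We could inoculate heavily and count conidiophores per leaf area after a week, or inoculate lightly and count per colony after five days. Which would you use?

Many would ask whether the mutant simply dies back on its own, but your clean uninoculated plants answer that. The choice turns instead on a reaction that needs days to get going. Whenever a test closes during such a lag, a capable subject receives the same score as an incapable one. Yeast nearing stationary phase offer an example: for reasons nobody knows, they need hours to carry a surface dye to their digestive compartment, and the usual half-hour wait misses its arrival.

In your leaves, the awaited event is necrosis, which probably cuts off the living cells that mildew feeds on. With light inoculation it may not appear until about day seven, so five-day colonies could look normal and you would wrongly report no resistance. Heavy inoculation can bring it forward to about day four, although those dates come from a single mutant.

Take your first option, because resistance associated with delayed necrosis can depend on inoculum density. Give both genotypes roughly 100 conidia/mm² and harvest on day seven, or three days after lesions emerge if your timing differs. Stain leaves from at least ten plants per genotype and count conidiophores per mm² in five random fields each, without skipping dead or empty ones. Keep a comparison at 1 conidium/mm², which should show normal early growth if the resistance acts only late.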